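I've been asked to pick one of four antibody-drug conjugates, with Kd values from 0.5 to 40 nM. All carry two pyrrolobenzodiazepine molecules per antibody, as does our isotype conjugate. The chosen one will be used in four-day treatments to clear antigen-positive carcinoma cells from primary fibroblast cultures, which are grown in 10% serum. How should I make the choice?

My instinct is to compare killing with the isotype, but that means judging against a control with activity of its own. Such a control can use up the range in which a real effect would show. Potent conjugates probably kill nonspecifically before a weak binder occupies much antigen, so my 40 nM candidate could tie with the isotype and yet be the best in a tumor.

Would that make my choice wrong? Only if the dish were standing in for an animal, and this reagent will spend its working life in a dish. If it needs a concentration at which untargeted conjugate also kills, it offers me no targeted way to spare the fibroblasts.

So I'll run ordinary four-day viability curves on both cell types, with the isotype alongside, and take the conjugate with the widest selective window.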